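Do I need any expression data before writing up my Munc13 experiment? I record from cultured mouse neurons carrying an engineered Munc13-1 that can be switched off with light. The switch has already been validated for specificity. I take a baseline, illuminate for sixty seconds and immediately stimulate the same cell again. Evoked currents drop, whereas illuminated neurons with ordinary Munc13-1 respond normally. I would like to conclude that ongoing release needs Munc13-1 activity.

You can draw that conclusion without an expression panel.

Extra measurements become important when a release protein is knocked down for days. Other active-zone transcripts and proteins can then fall along with it, as unc-13 does under Rbp RNAi in fly motor neurons. Confirming loss of the intended target would leave you unsure which missing protein caused the defect, so you would have to measure its functional partners.

Your before and after recordings are sixty seconds apart. Even if transcription changed immediately, it could not appreciably alter the terminal's stock of protein in that interval. Any lasting effect of carrying the construct is already included in that cell's baseline.

Divide each cell's response after illumination by its response beforehand, and compare those ratios with your illuminated controls. Apply your usual series-resistance criteria, account for cells coming from the same culture, and give the effect with a confidence interval. Then describe the result as a reduction in evoked transmission on acute Munc13-1 inactivation.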